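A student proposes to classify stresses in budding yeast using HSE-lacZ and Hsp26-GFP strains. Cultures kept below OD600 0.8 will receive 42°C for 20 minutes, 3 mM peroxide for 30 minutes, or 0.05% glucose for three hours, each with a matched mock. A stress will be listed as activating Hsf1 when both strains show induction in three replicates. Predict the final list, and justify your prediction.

Model answer. Overgrowth could blunt induction, but the density limit takes care of that. The outcome depends more on the rule that two different measures must concur for every stimulus. Such a rule retains only what both can see. Where stimuli act on a shared regulator but favor different promoters, as they probably do here, that overlap may be small.

Heat should pass, since it induces both strains strongly. The other outcomes cannot be deduced from that, and depend on the particular reporters. HSE-lacZ can respond to peroxide when Hsp26-GFP hardly moves, and Hsp26-GFP can respond modestly to starvation when lacZ reports it poorly. The list may well contain heat alone, inviting the unsupported conclusion that Hsf1 ignores the other two.

Because laboratories have had mixed results, the student should test this prediction by qualifying each reporter for each stress. She should keep both types, titrate peroxide through the millimolar range, and sample 0.05% and 2% glucose cultures over several hours. A table of treated-to-mock ratios will then show which reporter to assign to which stress. Reproducible induction of either should earn a place on the candidate list, with confirmation sought by mutating the heat shock elements of the promoter that responded.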